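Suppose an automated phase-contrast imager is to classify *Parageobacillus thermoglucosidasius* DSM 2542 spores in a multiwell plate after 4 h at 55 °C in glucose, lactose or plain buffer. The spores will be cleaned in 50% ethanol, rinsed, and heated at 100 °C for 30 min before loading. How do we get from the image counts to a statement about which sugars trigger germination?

A germination count reflects pretreatment as well as sugar. Start with G = (dark + grey)/total, so that the response is G(sugar) − G(buffer). In this strain, ethanol alone or heat alone activates spores, making that difference positive. Ethanol followed by heat essentially abolishes germination in either sugar, driving the difference towards zero. An ineffective sugar also gives zero, so no classifier can separate the two cases. It follows that an informative count requires a single activation. Give the spores 1 h in 50% ethanol at 25 °C, wash four times with water, and load them unheated.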